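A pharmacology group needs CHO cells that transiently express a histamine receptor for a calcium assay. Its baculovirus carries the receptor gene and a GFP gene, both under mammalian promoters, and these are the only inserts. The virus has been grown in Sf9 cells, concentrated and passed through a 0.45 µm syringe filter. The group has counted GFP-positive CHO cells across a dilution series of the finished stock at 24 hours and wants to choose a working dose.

The ordinary titre is the right guide here. Filtering a concentrate becomes a problem when virions must bring in ready-made soluble protein beneath their envelopes, because that delivery can collapse while gene transfer survives. In this assay, the CHO cells make the receptor themselves from delivered DNA, and DNA delivery tolerates filtration.

Keep the stock. Find the volume in mL that turns 10% of cells green, and divide one tenth of the cell number by it to obtain transducing units per mL. Try several doses and choose one giving a clear calcium response.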